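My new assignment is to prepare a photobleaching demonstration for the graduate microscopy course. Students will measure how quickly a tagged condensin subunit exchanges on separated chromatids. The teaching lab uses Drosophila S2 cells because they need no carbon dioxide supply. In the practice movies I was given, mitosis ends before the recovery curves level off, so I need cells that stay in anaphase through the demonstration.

I cannot have a student spot an anaphase and then add MG132. That would suit human RPE1 or U2OS cells, which can be dosed at onset or a minute or two before. In S2 cells, cyclin B would be gone before the drug took hold. The timetable has to follow this line's lag.

I will therefore mark lots of metaphases beforehand, record a baseline and add 20 µM MG132 about an hour before the demonstration. With the drug left in, I will scan the positions every five minutes and shortlist cells entering anaphase around 30–60 minutes after addition. I should expect earlier ones to escape and stragglers to stick in metaphase.

That window is based on only a few cells, and I have no dependable yield, so I will rehearse and tabulate fate against onset time.

We will bleach shortlisted cells whose chromatids remain apart and condensed, before they rearrange. I will also show untreated anaphases and explain that continuing Cdk1 activity could affect the exchange we measure.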